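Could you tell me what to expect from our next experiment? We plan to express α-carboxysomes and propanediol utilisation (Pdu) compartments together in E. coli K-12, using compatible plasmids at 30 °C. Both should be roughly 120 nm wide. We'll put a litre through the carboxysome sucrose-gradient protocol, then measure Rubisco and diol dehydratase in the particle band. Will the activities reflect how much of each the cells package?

You are asking one collection route to report on two populations. If they respond differently to handling, whichever travels with the retained material will seem dominant. In red deer, two related worms both form nodules under the skin, yet skinning takes one with the hide and leaves the other mostly on the carcass. A survey of hides can miss the second entirely.

Your gradient band is the hide. I suspect you'll find Rubisco with little or no dehydratase, and be tempted to blame Pdu assembly. In Salmonella making both compartments, each standard purification recovers its own enzyme without detectable activity from the other, despite matching diameters. The reason is unknown, and it needs verifying in E. coli.

Since the particles need not purify together, divide your litre before breaking the cells. Keep the carboxysome protocol as it is for one portion. Give the other the full Pdu protocol, with 50 minutes of gentle B-PER II and lysozyme lysis, clarification, and a 20,000 × g spin. Put strains carrying each operon alone through both routes to measure selectivity in your host, and test every preparation for both enzymes.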